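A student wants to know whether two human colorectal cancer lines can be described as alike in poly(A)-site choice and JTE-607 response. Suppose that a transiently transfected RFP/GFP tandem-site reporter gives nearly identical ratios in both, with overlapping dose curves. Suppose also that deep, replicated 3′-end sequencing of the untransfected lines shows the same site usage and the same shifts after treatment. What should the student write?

A reporter ratio stands in for how a cell processes its own transcripts, so endogenous RNA is the standard by which it is judged.

**1. When can similar reporter readings be deceptive?**

They deceive when the lines really differ and transient delivery narrows the gap. This happens with HepG2 and HeLa, where piggyBac integration brings out HepG2's greater proximal usage and stronger drug response. Overlapping transient curves alone would therefore be weak grounds for calling two lines alike.

**2. Is a difference being hidden here?**

No. The sequencing comes from untransfected cells, and it shows matching site usage both at baseline and under the inhibitor. There is no endogenous gap for the plasmid to understate, so its similar readings describe these lines correctly.

**3. What remains to be done?**

The student should plot log2(RFP/GFP) against dose for each line, and place the endogenous proximal fractions, with their replicate variation, alongside. Stable pools are unnecessary. The report should conclude that the lines are alike in site choice and JTE-607 response under these conditions.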